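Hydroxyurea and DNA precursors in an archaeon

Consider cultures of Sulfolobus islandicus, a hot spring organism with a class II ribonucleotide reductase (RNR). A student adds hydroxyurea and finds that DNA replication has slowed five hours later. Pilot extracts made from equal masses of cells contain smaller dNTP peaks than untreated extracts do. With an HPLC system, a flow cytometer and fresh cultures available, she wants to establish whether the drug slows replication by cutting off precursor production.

Establish how many intact cells contribute to each extract. Dead cells retain mass after their nucleotides escape, so peaks can shrink even while the survivors hold more dNTPs than before. Build the experiment around that count.

First, predict supply and demand. Inhibiting RNR should drain the pools, as hydroxyurea does in cells dependent on a class I enzyme. A class II enzyme may keep working, in which case slower replication leaves precursors unspent.

Second, sample several doses and times, including the weakest treatment that slows replication. Record intact cell counts, viability and DNA content for each.

Third, filter equal cell numbers, about 3 × 10¹⁰ per sample, into ice-cold 10% trichloroacetic acid containing 15 mM MgCl₂. Measure the four dNTPs and four NTPs in every extract.

Fourth, choose the denominator. If summed NTPs per intact cell are unaffected by treatment, calculate for each dNTP:

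R = (dNTP/ΣNTP, treated) ÷ (dNTP/ΣNTP, untreated).

If they change, compare dNTPs per intact cell instead. An NTP increase pushes R down and imitates starvation, while a decrease exaggerates accumulation. Tabulate the absolute amounts as well.

Fifth, read the whole pattern. In Sulfolobus, a rough expectation is a two- to threefold rise in dATP, dGTP and dTTP relative to NTPs, with dCTP falling by as much as half. Such a result argues against general starvation. The lone decrease might influence fork speed, but it does not demonstrate RNR inhibition. Marked losses of several dNTPs would point toward restricted supply. Look also for a buildup of early S-phase cells, which can alter population averages.

These expectations rest on sparse measurements in a related species, results elsewhere are mixed, and reduced consumption remains an untested explanation. Check that the pattern repeats in independent cultures of your strain, especially where few cells die.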